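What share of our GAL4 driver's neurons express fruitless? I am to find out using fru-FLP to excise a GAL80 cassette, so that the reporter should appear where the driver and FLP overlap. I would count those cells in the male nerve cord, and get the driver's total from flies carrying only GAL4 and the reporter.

My numerator and denominator would come from different genotypes, so I can't assume one contains the other. With stop-cassette reporters, transmitter intersections of a female abdominal split-GAL4 line sum to roughly double the parent. GAL80 excision may behave differently, but that is reason to check, and merely getting a smaller number won't settle it. I'll report both counts separately, with spread and fly numbers. For the share, I'll stain the plain driver males for male-specific Fruitless protein and divide their double-labelled cells by all their reporter cells.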